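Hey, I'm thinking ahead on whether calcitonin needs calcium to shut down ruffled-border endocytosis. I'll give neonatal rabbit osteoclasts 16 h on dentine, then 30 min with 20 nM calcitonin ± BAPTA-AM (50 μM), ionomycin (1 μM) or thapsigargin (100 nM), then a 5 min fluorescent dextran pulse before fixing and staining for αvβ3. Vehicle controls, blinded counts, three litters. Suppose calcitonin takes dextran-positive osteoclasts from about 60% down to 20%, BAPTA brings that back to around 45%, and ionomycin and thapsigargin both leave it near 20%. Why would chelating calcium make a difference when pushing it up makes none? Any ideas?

The two manipulations probably start from different places on the response curve. Calcitonin at 20 nM is roughly ten or more times the concentration needed for a strong response, and can itself lift calcium from about 100 nM to several hundred within seconds. If that saturates the calcium-dependent step, ionomycin and thapsigargin have nothing to add, whereas BAPTA can still take something away. Your remaining 20% may also be a floor of poorly responsive cells.

I did wonder whether the drugs could change uptake by damaging the actin ring. But dismantling the resorptive apparatus should generally reduce ruffled-border uptake. To fake your rescue, BAPTA would have to make an extra quarter of all osteoclasts positive through leakage, which seems unlikely with a five-minute pulse. Phalloidin alongside αvβ3 would show whether the rescued cells have intact rings.

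Timing matters more for the size of the rescue. BAPTA-AM takes roughly 15 to 30 minutes to load, so adding it with calcitonin would miss the first spike. That would underestimate calcium's contribution, and preloading avoids it.

My reading is that calcium is needed for much of the inhibition, and calcitonin already supplies enough. BAPTA recovers 25 of the 40 lost points, about 60%, with the rest plausibly reflecting cAMP signalling or incomplete buffering. To see whether calcium is also sufficient, give ionomycin and thapsigargin without calcitonin, and include BAPTA alone as the baseline for the rescue. A submaximal calcitonin dose would test the saturation explanation.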